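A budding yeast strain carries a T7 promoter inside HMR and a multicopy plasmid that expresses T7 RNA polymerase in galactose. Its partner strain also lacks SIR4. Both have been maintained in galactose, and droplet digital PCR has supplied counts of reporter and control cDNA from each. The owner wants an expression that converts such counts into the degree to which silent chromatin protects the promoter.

Let R be reporter copies divided by control copies, and let t be the time since galactose was added. Fold repression is F(t) = R(sir4∆)/R(SIR+).

In a simple model, an available promoter yields signal A(t), and a fraction p(t) of silenced promoters has escaped. Then R(sir4∆) = A(t) and R(SIR+) = p(t)A(t), so F(t) = 1/p(t).

If abundant polymerase exploits brief openings and escape accumulates, p rises with exposure. That mechanism is unproven, but expect repression on the order of a hundredfold early on to shrink to a few fold in galactose-maintained cells. Precise droplet counting cannot recover the initial protection, so new cultures with small t are needed.

Grow three starters per strain, from stocks kept off galactose, in selective 2% raffinose. At OD600 0.7, take an uninduced sample and add galactose to 2%. Harvest at 0.5, 1, 2, 4 and 8 hours, diluting to maintain density. Count random-primed cDNA, include polymerase-free controls, and confirm equal polymerase by immunoblot, since A otherwise fails to cancel.

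Report F with its time, choosing two hours if sir4∆ is then strong and SIR+ is near baseline.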